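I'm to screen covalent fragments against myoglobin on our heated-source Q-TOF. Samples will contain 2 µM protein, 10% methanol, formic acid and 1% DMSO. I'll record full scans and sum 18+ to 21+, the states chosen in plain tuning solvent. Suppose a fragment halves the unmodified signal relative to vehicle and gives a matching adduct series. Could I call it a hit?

My states come from one solvent and my samples are in another. An additive can move ions out of a fixed selection, leaving a weak, unrepresentative edge to be measured. DMSO can do that at roughly 5–15%, taking two or three charges off even acid-unfolded protein near the top of that range, despite its low volatility. Labs disagree about this, so it needs checking when working at those levels.

But the drop takes more than about 3%, and I have 1%. For a small heme protein in this solvent and source, charge should stay about the same or rise slightly, as my routine vehicle spectrum should show. I'll keep 18+ to 21+, compare with vehicle as usual, and call that result a hit.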